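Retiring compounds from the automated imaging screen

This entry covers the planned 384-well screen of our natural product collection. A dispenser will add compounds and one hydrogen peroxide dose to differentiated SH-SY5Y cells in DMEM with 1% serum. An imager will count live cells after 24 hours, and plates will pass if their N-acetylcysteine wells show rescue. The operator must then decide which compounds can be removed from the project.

Retire nothing on DMEM counts alone. By WST-1 viability assay in these cells, carnosic acid is negative in this medium but protective in Neurobasal/B27, where the same peroxide dose produces roughly twice the loss. N-acetylcysteine is protective in both. If imaging follows suit, a passing plate can contain missed protectants.

1. Prepare retest cells with 10 µM retinoic acid for six days, because differentiation state affects what is detected.
2. A day before dosing, assign half to high-glucose DMEM with 1% fetal bovine serum and half to serum-free Neurobasal-A with 0.4% antioxidant-free B27, both with antibiotics. This step matters most, since repeating the original conditions would repeat the miss.
3. Dispense a short peroxide series centred on 500 µM for 24 hours, so that equally injured wells can be found across media.
4. Add vehicle, candidate, 1 mM N-acetylcysteine or 5 µM carnosic acid with the peroxide. Carnosic acid supplies a reference that responds differently in the two media.
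5. Reserve vehicle-only, candidate-only and cell-free wells in each medium to establish baseline, toxicity and interference.
6. Read WST-1 and LDH release alongside the images, because metabolic activity, membrane damage and cell number can disagree.
7. Score each medium separately as 100 × (candidate with peroxide − peroxide only)/(uninjured vehicle − peroxide only). Compare at matched injury, with confidence intervals, to separate medium from severity.
8. If carnosic acid fails everywhere, check its stock and the injury level before accepting negatives.

A new operator asks, "Does anybody actually know why DMEM misses it?"

The explanation is still unresolved. DMEM might mask the protection, or its gentler injury might leave too little room to see rescue, and the responsible ingredient has not been pinned down. You can act without knowing. If Neurobasal retains its advantage at matched injury, rescreen negatives there. If more peroxide uncovers similar protection in DMEM, raise the screening dose. If protection is equal at every dose, leave the protocol alone. In each case, retain compounds that protect in either medium.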